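What does a bright signal actually prove? I ask, dear student, because of two examples from microscopy.

A fungal gene regulator tagged with green fluorescent protein can be broken down while the nucleus goes on shining. The tag is tougher than its partner, so you need a blot to learn how much intact regulator remains.

In fetal muscle, the RNA called H19 forms a neat spot that seems to mark its gene. Stain the DNA too, and both copies often lie elsewhere, possibly because the RNA has moved. One signal survives its subject and the other appears away from it, so neither guarantees a working source at that spot.

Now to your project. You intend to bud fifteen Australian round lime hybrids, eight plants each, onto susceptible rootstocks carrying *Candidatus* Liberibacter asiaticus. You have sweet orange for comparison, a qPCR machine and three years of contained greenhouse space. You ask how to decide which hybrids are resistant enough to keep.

Your marker, too, can part company with what it represents, and such markers exaggerate presence. DNA persists in dead bacteria, like the tag, and probably arrives from the rootstock, like the displaced RNA. A resistant hybrid could thus look colonised. No second stain settles this for you, since you need to know whether infection establishes itself.

Never discard a hybrid for its stem Ct alone. Even apical stems can be positive, occasionally as strongly as sweet orange, when leaves are negative and budwood transmits nothing. Confirm each rootstock's infection, then test midribs and young flush over two years. Early on, graft two 3–5 cm apical pieces onto healthy sweet orange, and test recipient leaves at 12 and 24 months. End by pruning to 5 cm above the union and testing new leaves 30 days later. With controls positive throughout, discard only for reproducible leaf infection or comparable transmission.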